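Dear student,

A quick look at antibody-stained T cells could persuade you that they lose the receptor TIM-3 during culture. In fact the total can climb as surface staining drops, because older cells store much of it internally, beyond an antibody applied to intact cells.

You might just as easily discard a good antibiotic producer. Luminous indicator bacteria, poured over it in agar, can go on shining at the well's edge, probably because the drug hardly spreads that far. The obstacles differ, but both readings assume access that was never checked. That brings me to your proposal.

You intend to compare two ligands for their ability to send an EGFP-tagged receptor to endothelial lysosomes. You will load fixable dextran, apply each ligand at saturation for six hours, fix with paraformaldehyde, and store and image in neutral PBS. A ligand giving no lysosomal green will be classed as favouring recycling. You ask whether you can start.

You too assume access. Your buffer, like the antibody or antibiotic, must reach a sheltered target, since EGFP barely shines in acid. We don't know that acidity persists after fixation, but lysosomal GFP can stay masked under your conditions. Both ligands could seem to favour recycling even if one delivers the receptor efficiently.

Please add permeabilization at neutral pH before classifying either. For each ligand, treat a duplicate fixed dish with 0.25 mg/mL saponin in neutral PBS for 20 minutes. Compare dextran-positive compartments with those of the untreated dish at unchanged settings. Count newly visible green as delivery, and follow up any remaining blanks with anti-receptor staining and lysosomal protease inhibitors.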